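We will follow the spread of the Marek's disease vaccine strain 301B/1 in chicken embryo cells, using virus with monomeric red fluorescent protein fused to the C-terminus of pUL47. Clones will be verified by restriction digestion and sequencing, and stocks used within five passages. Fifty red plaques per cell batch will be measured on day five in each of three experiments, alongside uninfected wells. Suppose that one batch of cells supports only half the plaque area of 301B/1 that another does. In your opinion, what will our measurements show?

Let's start with what we attach to the virus. Red fluorescent protein adds bulk to a tegument protein and could slow spread. But the same tagged virus goes onto both batches, so a general growth penalty cancels in the ratio. To mislead us, the tag would have to hurt much more in one batch, and nothing here suggests that. Sequencing and low passage also limit the chance of comparing altered viruses.

Next, we ask whether red area represents infected area. Since pUL47 is a late protein, newly infected cells at the rim may be dim, and medium, plastic and dying cells add background. The uninfected wells establish that background. A similar dim rim in both batches could exaggerate the difference slightly, but it would have to occupy much of a day-five plaque to change our reading. Antibody staining of a few wells would check that boundary.

Then we follow the handling. This virus is cell-associated, so freezing, DMSO and trypsin can damage the cells carrying our inoculum. With a shared stock, that mainly changes how many plaques start, and has little effect on how far each well-separated plaque spreads over five days.

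We should therefore see red plaques averaging about half the area in the less supportive batch, equivalent to about 71% of the diameter. Individual sizes will overlap, but the shift should recur across the three experiments and reflect the real difference between the batches.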